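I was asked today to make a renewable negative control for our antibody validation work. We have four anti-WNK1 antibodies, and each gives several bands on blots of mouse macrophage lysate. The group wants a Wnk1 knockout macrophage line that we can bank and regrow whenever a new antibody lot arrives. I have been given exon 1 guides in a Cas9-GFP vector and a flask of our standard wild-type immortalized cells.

Before I use that flask, I need to ask whether a null could survive long enough to be banked. WNK1 counters chloride and potassium loss, which keeps NLRP3 quiet. With the inflammasome working, my best-edited cells would probably pyroptose, and I would end up with heterozygotes that still make the antigen.

Does a blot control need an inflammasome? It does not, so I will request an NLRP3-deficient line. Cre deletion in floxed cells would be my choice if we needed the pathway, but here a stable clone is more convenient.

I will transduce, sort for GFP and expand about 35 single cells into clones. At roughly one in five, that should give around seven nulls. That figure is not well established, so I will let my first genotypes correct it.

Sequencing has to define the knockouts, because the antibodies are what we are testing. Then I will run gradient gels with overnight cold transfer, so that poor transfer of a big protein does not fool me. The positive lanes will hold unedited sister clones.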